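When profiling active cysteine proteases in a detergent extract, it is natural to dilute Cy5-DCG-04 straight from its DMSO stock and read each fluorescent band as a protease. But the standard probe is an ethyl ester, and in Triton X-100 extracts of ring-stage Plasmodium falciparum, at 1 µM and pH 5.5, it labels a number of proteins of which only a few are active cysteine proteases. The other bands persist after preincubation with the inhibitor ALLN. Treating the probe with dilute NaOH first, to hydrolyse the ester to the free acid, makes the labelling visibly more specific.

Loss of the ester group is the likely explanation, but it isn't proven, as the base might instead destroy a reactive impurity. The treatment helps in either case, so make it the default for these extracts:

1. Incubate Cy5-DCG-04 in 10 mM NaOH and 10% DMSO for 1 h before use. For example, mix 1 µl of 1 mM DMSO stock, 8 µl of water and 1 µl of 100 mM NaOH.
2. Preincubate a control portion of the extract with 10 µM ALLN for 30 min.
3. Label both portions with 1 µM treated probe for 1 h at room temperature and pH 5.5.
4. Run equal amounts of protein on one SDS-PAGE gel and scan for Cy5. Count only bands that the inhibitor removes, even with the treated probe.

The acid form also works for pulldowns. Purified biotinylated DCG-04 acid captures falcipains 1, 2 and 3 from ring-stage extracts, and pretreating the cultures with E64d eliminates those bands. Whether the biotinylated ester has the same background problem isn't established, so keep the inhibitor control with either form.

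The advantage of base treatment is known for the Cy5 probe in Triton-soluble extracts of mid-ring parasites. It isn't established for other organisms, including plants, for other probe batches or for protease-rich samples, where the untreated ester could also give misleading bands. For intact cells, the ester remains a reasonable choice, by analogy with the cell-permeable ester inhibitor E64d.

In similar detergent extracts, start with the treated probe. On your first gel, include untreated ester with and without inhibitor, and confirm that treatment keeps the inhibitor-sensitive bands while reducing the rest.

Unless the Cy5-DCG-04 ester already labels your detergent extract cleanly, give the probe its hour in NaOH instead of simply diluting it from DMSO.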